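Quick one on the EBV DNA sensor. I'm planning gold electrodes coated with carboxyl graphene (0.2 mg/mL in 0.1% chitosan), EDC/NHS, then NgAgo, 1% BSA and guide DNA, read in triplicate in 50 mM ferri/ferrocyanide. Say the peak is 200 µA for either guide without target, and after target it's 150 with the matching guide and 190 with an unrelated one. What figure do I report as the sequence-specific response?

With the matching guide, adding target lowers the peak by 50 µA, from 200 to 150. With the unrelated guide it lowers it by 10 µA, from 200 to 190. The specific part is the difference between those drops.

You might wonder whether the graphene/chitosan layer is contributing, since both materials can adsorb DNA, and adsorbed DNA would repel ferri/ferrocyanide and reduce the current just as captured DNA does. To inflate your figure, though, the coating would have to take up more target on the matching-guide electrodes than on the others. Both sets have the same coating, NgAgo and BSA block, and both see the same target. Their identical 200 µA starting peaks also suggest that the surfaces are comparable. Any effect of the coating on conductivity is already in that baseline, and nonspecific sticking is included in the 10 µA control drop, so the subtraction takes care of it.

Calculate the drop for each electrode, average each set of three, and give the uncertainty on the difference by adding the two standard errors in quadrature. State the target concentration and show both raw drops alongside it, which are 25% and 5% of the starting current.

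Report a sequence-specific decrease of 40 µA, or 20% of the baseline peak.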